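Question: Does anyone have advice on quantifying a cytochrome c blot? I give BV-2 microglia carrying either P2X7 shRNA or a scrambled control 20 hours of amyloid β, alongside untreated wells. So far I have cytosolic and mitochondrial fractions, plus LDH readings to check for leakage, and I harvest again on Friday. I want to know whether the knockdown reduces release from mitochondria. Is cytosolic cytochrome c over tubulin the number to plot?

Best answer: Plotting the cytosolic band is customary, but it misses cytochrome c exported in microvesicles. Limited evidence suggests that P2X7 drives this loading, so your scrambled cells could release more yet retain less, shrinking or reversing the difference.

Divide mitochondrial cytochrome c by a treatment-stable marker such as VDAC to get m. For each line, calculate percentage loss as 100 × (1 − m_treated/m_untreated), then compare the losses. On Friday, keep the medium even if LDH is low. Clear it at 800 × g, pellet vesicles at 10,000 × g, and blot them for cytochrome c to check for export.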